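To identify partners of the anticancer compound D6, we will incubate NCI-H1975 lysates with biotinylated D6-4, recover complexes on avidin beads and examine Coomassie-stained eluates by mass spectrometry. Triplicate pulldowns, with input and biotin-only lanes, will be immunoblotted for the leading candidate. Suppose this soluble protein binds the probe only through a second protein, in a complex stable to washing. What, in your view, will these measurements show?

Let's draw the chain: avidin holds biotin, biotin is attached to D6-4, D6-4 holds the bridging protein, and the bridge holds our candidate. We've stipulated that the complex survives washing, so both proteins stay on the beads until we elute. The denaturing gel then separates them, erasing any record of which one touched the compound.

Could the candidate instead be sticking to biotin or avidin? Lysates do contain sticky proteins and naturally biotinylated carboxylases, so we expect some background. To explain our candidate, though, that binding would have to rival its recovery with D6-4, and we would then see a comparable band in the biotin-only lane. Given a stable complex recruited by the probe, that background should be minor. Competition with free D6 would additionally check that recruitment depends on the drug portion rather than the linker.

Could we miss the bridge? It should be recovered in broadly comparable molar amounts, but a small protein may stain weakly or yield few peptides, and we could overlook it if we cut out only the strongest band. That would affect our interpretation without weakening the candidate's signal.

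So we should see the candidate identified by mass spectrometry, with a Coomassie band if it is abundant enough. The immunoblots should show it in the input and reproducibly in the D6-4 eluates, with little or none in the biotin-only lanes. The bridge will probably appear in the mass spectrometry list too. This is the same pattern a direct target would give, and free D6 would compete away both proteins, so we can conclude only that the candidate associates with the probe. To test direct binding, we would use purified candidate, which should fail to bind until we add the bridge.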